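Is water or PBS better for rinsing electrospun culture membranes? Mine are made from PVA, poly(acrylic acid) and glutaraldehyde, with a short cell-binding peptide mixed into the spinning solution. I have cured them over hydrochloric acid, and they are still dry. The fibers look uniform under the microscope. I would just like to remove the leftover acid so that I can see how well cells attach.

Use neither yet. First immerse the dry membranes in 1 M NaOH (corrosive) for 12 hours at room temperature, then wash with medium until its pH stops changing from that of fresh medium. The base treatment retains the peptide without separate coupling. If water, PBS or medium comes first, the peptide leaches away, leaving intact-looking fibers that hold cells no better than plain PVA. Give your peptide-free controls the same treatment. Evidence is limited to one formulation, so verify retention with labeled peptide, and do not assume alkali-sensitive peptides will survive.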